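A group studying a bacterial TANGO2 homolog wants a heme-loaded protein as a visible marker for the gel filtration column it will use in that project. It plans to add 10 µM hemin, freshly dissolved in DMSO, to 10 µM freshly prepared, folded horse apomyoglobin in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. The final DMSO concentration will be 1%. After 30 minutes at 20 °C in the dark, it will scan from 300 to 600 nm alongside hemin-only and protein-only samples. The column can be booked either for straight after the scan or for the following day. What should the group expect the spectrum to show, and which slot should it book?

The mixture contains one hemin for each binding pocket, and folded apomyoglobin binds heme so tightly that 10 µM is far above what is needed for nearly complete loading. Hemin is ferric and there is no reductant, so the product should be metmyoglobin.

Hemin does dimerize and aggregate in water, which could slow its uptake. However, a fresh DMSO stock added directly to the protein gives it little time to do so, and capture is fast compared with a 30 minute incubation. The 1% DMSO and moderate salt should not unfold the protein. At pH 7.9, the iron should mostly carry water, with too little of the hydroxide form to change the picture much.

Heme can initially enter the pocket in two orientations, and these take hours or longer to equilibrate. That might seem a reason to wait overnight, but both forms are bound, coloured and effectively the same size, so the column will not distinguish them. A small error in either concentration would leave some colourless apoprotein or free hemin, neither of which should move the myoglobin peak. The TANGO2 homolog is absent, so its own affinity for heme has no bearing here.

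The scan should therefore show a strong, sharp Soret band near 408 to 409 nm, with an absorbance of roughly 1.5 to 1.8 in a 1 cm cell, and a much weaker band near 500 nm. Hemin alone should give a lower, broad band around 385 nm, while protein alone should show almost nothing across this range.

The group should book the slot straight after the scan, and I am very confident that the marker will be ready. Provided the sharp Soret band appears, the only precaution is to follow elution at 409 nm, because this dilute sample may become too pale to see by eye on the column. It should run as a monomer of about 17 kDa.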